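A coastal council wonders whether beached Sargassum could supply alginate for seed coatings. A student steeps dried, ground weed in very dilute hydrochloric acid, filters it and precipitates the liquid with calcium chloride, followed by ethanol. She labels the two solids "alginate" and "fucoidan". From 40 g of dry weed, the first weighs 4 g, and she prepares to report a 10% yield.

**1. What has she actually established?**

She has a 10% yield of calcium-precipitated solids of unknown alginate content. Mild acid releases fucoidan while leaving most alginate behind, and calcium does not select for alginate alone. Her figure could be several times too high. How high is uncertain for Sargassum, so she must analyse her own material.

**2. How should she obtain the alginate yield?**

She should wash, dry and reweigh the pellet, hydrolyse a portion with sulfuric acid, and quantify mannuronic acid, guluronic acid and fucose by anion-exchange chromatography. A known alginate treated identically lets her correct for hydrolysis losses. Suppose, for practice, that the pellet still weighs 4 g and the corrected uronic acid fractions total 0.15. With 0.907 converting free acids to polymer, the yield would be 100 × 4 × 0.15 × 0.907 ÷ 40, or about 1.4%.

**3. Can she keep the second label?**

She can keep it only if the same analysis supports it. Alginate sometimes remains dissolved after calcium addition and comes down in ethanol, so each solid must be named from its measured sugars.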